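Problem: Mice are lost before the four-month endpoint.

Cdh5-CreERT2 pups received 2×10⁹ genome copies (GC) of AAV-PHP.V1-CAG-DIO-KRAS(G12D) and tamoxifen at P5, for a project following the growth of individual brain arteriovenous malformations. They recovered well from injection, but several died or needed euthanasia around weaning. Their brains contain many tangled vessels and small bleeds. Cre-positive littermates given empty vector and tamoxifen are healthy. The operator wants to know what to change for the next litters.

Likely cause: There is far too much vector for a sparse model. Amounts that seem small for gene transfer still initiate many lesions in neonatal endothelium. Halving to 1×10⁹ GC would leave about 60 per brain, with survival still compromised.

Remedy: Restart near 3×10⁷ GC, which yields around two lesions and permits survival to adulthood. Estimate other targets as mean count × 1.6×10⁷ GC. Serially dilute the stock to 3×10⁹ GC/mL in PBS plus 0.001% Pluronic F-68 and deliver 10 µL retro-orbitally under anaesthesia. Keep to P5, with 100 µg subcutaneous tamoxifen in corn oil given at the same time.

Verification: These estimates come from few animals, so bracket each lot with 1×10⁷, 3×10⁷ and 1×10⁸ GC. Follow survival for the full four months and count lesions throughout the brain. In any casualties, also look for spinal and splenic bleeding.

Afterwards: Expect about one brain in seven to be lesion-free by chance. Cover this by enrolling at least required brains/(survival fraction × 0.85) Cre-positive pups, rather than by returning to a high dose.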